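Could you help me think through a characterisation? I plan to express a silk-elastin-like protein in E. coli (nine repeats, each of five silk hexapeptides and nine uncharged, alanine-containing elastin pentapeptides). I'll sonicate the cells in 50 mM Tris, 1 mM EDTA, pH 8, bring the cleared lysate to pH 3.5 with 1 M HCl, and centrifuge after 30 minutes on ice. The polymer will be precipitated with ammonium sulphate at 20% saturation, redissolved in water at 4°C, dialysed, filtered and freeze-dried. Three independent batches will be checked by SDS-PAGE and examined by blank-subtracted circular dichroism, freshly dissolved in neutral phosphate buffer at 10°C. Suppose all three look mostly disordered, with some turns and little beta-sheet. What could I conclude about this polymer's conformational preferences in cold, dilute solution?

You could conclude that the freshly dissolved polymer is a flexible, largely disordered chain in cold, dilute, neutral solution, with some tendency to form turns and little assembly of its silk blocks into beta-sheet.

That fits the sequence. Elastin-like blocks below their transition temperature are well hydrated and form transient turns, while silk blocks generally need time, warmth or higher concentration to associate.

Could the exposure to pH 3.5 have produced the disorder? It would have to leave a change that survived the return to neutral buffer. Half an hour on ice is far too mild for appreciable backbone hydrolysis, and the repeats have no side chains that titrate over that range. Nor is there a globular fold to lose irreversibly, since a soluble chain like this resamples its local conformations in well under a second. The one plausible lasting change, aggregation of the silk blocks, would add beta-sheet, and you see little.

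Agreement across three batches therefore supports reporting this as the polymer's own behaviour under the conditions measured.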